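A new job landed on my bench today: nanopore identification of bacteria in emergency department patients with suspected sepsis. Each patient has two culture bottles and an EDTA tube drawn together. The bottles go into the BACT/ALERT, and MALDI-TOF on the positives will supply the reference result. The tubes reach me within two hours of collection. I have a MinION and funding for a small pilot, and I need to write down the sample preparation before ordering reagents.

The first decision is whether to remove host DNA, as one normally would for blood. I would skip that for broth from a flagged bottle, where bacterial growth has pushed the human share down to about a third. Depletion then buys only around 1.6-fold and can leave DNA dirty enough to kill pores.

But my material is the EDTA tube, which has had no incubation. There may be only a few bacteria per millilitre among millions of white cells. The ceiling on improvement is 1/(1−h), where h is the host fraction of bases, and even h = 0.999 puts it at a thousandfold. Deleting human reads afterwards cannot recover the sequencing time spent on them. I will deplete in the ordinary way.

1. I will process tubes fresh, since freezing can rupture bacteria and expose their DNA to the nuclease.
2. Each batch will include a reagent blank and donor blood spiked with a known control organism, to reveal contamination and losses.
3. Using a kit intended for whole blood, at its largest supported volume, I will selectively lyse the human cells and digest the released DNA.
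4. I will pellet and wash the microbes as directed, then lyse them and purify their DNA.
5. I will quantify by fluorometry. Yields will probably be too low for absorbance ratios to mean much.
6. I will make low-input, PCR-based barcoded libraries, bead-clean them, and keep an eye on pore activity after loading.
7. I will filter residual human reads, classify the rest, and interpret each hit against the blank and the culture result.

For the pilot, I will split some spiked blood into treated and untreated portions and compare microbial bases per hour on separate flow cells. Even good depletion may leave few bacterial reads, so a negative result will not rule out infection. The whole-blood depletion kit goes on today's order.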